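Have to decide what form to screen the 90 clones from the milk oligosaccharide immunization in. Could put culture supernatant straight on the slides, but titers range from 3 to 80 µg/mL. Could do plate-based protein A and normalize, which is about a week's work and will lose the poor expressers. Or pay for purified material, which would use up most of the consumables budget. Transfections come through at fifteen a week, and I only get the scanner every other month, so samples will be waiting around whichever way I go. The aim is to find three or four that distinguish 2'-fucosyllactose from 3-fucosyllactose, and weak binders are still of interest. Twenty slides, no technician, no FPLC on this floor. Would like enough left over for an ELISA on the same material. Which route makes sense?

Screen the supernatants directly, then purify only the best six to ten. Even 3 µg/mL is usually enough to see a reasonable binder, and you keep both the poor expressers and your budget. Specificity comes from the ratio of 2'-fucosyllactose to 3-fucosyllactose signal within each well, so unequal titers matter less.

As each batch arrives, spin it down, filter it and set aside about 1 mL for ELISA. Add 0.02% azide and keep it at 4 °C, or freeze single-use aliquots if the wait will exceed two months. All 90 will be ready in six weeks, so run them together just before your scanner slot.

Assuming 16-well slides, testing each neat and at 1:5 takes about twelve slides, leaving room for controls and repeats. Use about 100 µL per well and an Fc-specific secondary. Include mock-transfected supernatant and a positive control, and check binding to lactose if it is printed. If your slides have fewer wells, prescreen by ELISA against conjugates of both sugars.

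Don't discard low-titer negatives yet. Concentrate them tenfold in spin filters or precomplex them with the secondary to boost avidity, and retest.

Purify the finalists on protein A spin or gravity columns, which need no FPLC, and titrate them against both sugars at matched concentrations, since a saturated signal can hide a real preference. Neutralize the eluates immediately, because acid exposure or freezing in plain PBS can give IgG false array signals that pass for weak binding. If you freeze them until the next scanner slot, measure the concentration first, then add one volume of 10% BSA to nine of antibody and store single-use aliquots at −80 °C.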